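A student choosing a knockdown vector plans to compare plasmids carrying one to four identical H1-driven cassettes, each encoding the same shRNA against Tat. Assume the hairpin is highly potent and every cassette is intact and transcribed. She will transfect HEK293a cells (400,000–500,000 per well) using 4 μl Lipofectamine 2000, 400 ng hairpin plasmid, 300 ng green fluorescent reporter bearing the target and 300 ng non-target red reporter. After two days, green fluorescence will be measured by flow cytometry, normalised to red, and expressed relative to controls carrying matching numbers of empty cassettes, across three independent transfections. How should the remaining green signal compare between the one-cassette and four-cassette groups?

Four cassettes should make more hairpin than one, although somewhat less than four times as much, because 400 ng of a larger plasmid contains fewer molecules. More hairpin only improves knockdown, however, while hairpin supply is what limits silencing.

Is that likely at this dose? For a plasmid of a few kilobases, 400 ng is roughly 10^11 molecules, or on the order of 100,000 per cell. Only a small fraction reaches the nucleus, but transfected cells will still have many templates driving H1 transcription for two days. The reporters travel in the same complexes, so the cells being measured are also those well supplied with hairpin. With a highly potent sequence, one cassette should already bring the reporter close to its floor. Export and Argonaute loading have finite capacity, so further transcripts add little active silencing complex. Since all four cassettes make the same guide, competition among them should not weaken Tat silencing either.

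Normalising to red and to empty cassettes corrects for delivery and promoter load, but cannot recover a difference hidden by saturation. To choose between the vectors, she should dilute the hairpin plasmid over roughly a hundredfold range or more, keeping total DNA constant with filler, and compare them where one cassette gives only partial knockdown.

At 400 ng, both groups should show similarly low green signal, with little or no detectable advantage for four cassettes.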